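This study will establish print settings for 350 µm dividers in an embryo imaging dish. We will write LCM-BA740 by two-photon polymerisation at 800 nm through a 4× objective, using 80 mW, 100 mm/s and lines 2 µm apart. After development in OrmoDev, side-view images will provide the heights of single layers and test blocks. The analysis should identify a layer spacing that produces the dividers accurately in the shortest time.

Each height records what remains after both exposure and development. A lone layer only has to stay on the glass, whereas a block must come through as a whole stack. In this system, single-layer height overestimates usable spacing, by about fivefold at 80 mW and 50 mm/s. Blocks spaced too widely emerge short, deformed or missing, probably from insufficient overlap. Spacing will therefore be selected from developed blocks, and single layers will serve only to show that the exposure survives development.

We will cap spacing at 30 µm, which keeps blocks of this height intact at our settings. Blocks of 100 × 100 × 350 µm will be printed at 30 and 25 µm and developed like the dividers. For each, we will report shape and the ratio of measured height to 350 µm. Ratios above one will count as overshoot, which tighter spacing and higher power can cause. Wider spacing with extra power is excluded because it does not rescue the blocks.

We will adopt the widest spacing giving intact blocks with a ratio near one.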